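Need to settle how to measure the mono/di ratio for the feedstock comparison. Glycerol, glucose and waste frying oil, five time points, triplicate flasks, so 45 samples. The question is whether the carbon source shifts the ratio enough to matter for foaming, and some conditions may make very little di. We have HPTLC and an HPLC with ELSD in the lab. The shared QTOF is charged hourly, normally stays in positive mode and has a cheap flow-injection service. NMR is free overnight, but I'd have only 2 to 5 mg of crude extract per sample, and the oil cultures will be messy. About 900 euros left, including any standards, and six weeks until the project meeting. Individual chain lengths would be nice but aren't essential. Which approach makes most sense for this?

I'd run all 45 samples on your HPLC-ELSD and spend a little on the QTOF to confirm the peaks. The column separates mono and di from residual oil and fatty acids, and shows the main chain length variants too. Allow about 400 euros for mono and di standards of stated purity, 300 for the QTOF and the rest for consumables, subject to quotes.

Start with a 150 × 4.6 mm C18 column at 1 mL/min, running 40 to 100% acetonitrile in water over 25 minutes, with 0.1% formic acid throughout. Finish with an isopropanol-rich wash to clear triglycerides. Dissolve extracts in methanol at about 2 mg/mL and centrifuge them. For oil cultures, wash the neutral supernatant with hexane before extraction if you still can, and check recovery with a spiked sample.

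ELSD response is nonlinear, so raw area ratios will understate a small di fraction. Make a six-point log-log calibration for each class, roughly 0.02 to 1 mg/mL, and convert each peak to an amount before summing. Reinject low-di samples more concentrated, and report any still too weak as below the quantification limit.

Book one LC-MS session for the standards and a pooled sample per feedstock, using the same column and gradient with a flow split. Ask for negative mode, where the main mono and di ions are m/z 503.3 and 649.4, although sodium adducts in positive mode will do. Positive electrospray can apparently add a rhamnose to mono as well as remove one from di, so count di only where it has its own peak, normally ahead of the matching mono. Your mono standard will show whether a weak di ion forms under the mono peak on this instrument.

Flow injection can't separate such ions from a small real di fraction and is vulnerable to suppression by oil, and NMR would struggle with minor di in such small, crude samples. HPTLC with orcinol staining and densitometry is your best fallback if oil peaks overlap.

Allow two weeks for setup, two for samples and two for repeats and analysis, starting with the final time points to see how large the shift is. To learn whether it matters, compare foaming of standard mixtures spanning your measured ratios at equal total concentration and pH, since leftover oil itself suppresses foam.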